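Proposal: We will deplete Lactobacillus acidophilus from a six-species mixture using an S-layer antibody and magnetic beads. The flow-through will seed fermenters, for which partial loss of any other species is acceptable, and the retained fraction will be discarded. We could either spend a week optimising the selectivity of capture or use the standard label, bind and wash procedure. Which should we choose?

Review: Pulling one component from a mixture also pulls out whatever clings to it, and that misleads whenever the whole catch is credited to the intended component. With L. acidophilus, other species can adhere, probably through surface proteins, and reach the eluate despite a specific antibody. Someone studying that eluate would have reason to release them with 0.25% trypsin-EDTA for 15 minutes at 37 °C, between bead binding and the column.

Your retained cells go in the bin, however, so nothing will be attributed to them. Adhesion only costs you some neighbours, a loss that you explicitly accept. Choose the standard procedure, without digestion. Label for 15 minutes at room temperature, wash, and bind the beads for 15 minutes at 4 °C. Wash again, load the column, and seed the fermenters from the flow-through.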